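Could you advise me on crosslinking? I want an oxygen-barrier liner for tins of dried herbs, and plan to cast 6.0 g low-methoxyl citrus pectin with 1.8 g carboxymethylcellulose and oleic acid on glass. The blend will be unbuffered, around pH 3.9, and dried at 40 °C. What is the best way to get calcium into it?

Notice that you will be adding a salt to weak acid groups with nothing to steady the pH. Such groups form ionic bridges only when charged, so the half of the salt that you didn't want can influence how well the other half works.

With calcium chloride, your blend would fall to about pH 3.5, pectin's pKa, and your liner might leak oxygen needlessly. Calcium propionate or acetate raises it to 4.4–4.8 and can lower oxygen permeance at equal calcium, probably by making more carboxylates available.

Stir in 708 mg anhydrous propionate (3.8 mmol), predissolved, at 75 °C, and check the pH after cooling. Not every lab sees the benefit, so also cast replicates with 422 mg anhydrous chloride. Compare the two at your storage humidity, multiplying each permeance by the film's thickness.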